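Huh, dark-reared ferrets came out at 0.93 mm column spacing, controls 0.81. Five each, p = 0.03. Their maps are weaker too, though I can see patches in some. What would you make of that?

It could be real, but I'd first suspect that weaker maps are biasing the estimate. Without clear columns, wavelets may fit the mask itself and return a plausibly wide spacing. Noise also pulls estimates toward whatever scale your filter favors.

- Repeat the fit on a uniform map in each animal's mask (a smooth decay with matched noise if you subtract the mean). Compare real and null values within each group, paired by animal.
- Add blank-trial noise to the control maps until their split-half reliability matches the dark-reared ones. If 0.81 drifts toward 0.93, map quality could explain the gap.
- Compare spacing from odd and even trials in each animal, and see whether the unreliable maps give the largest values.
- Measure the visible patches by hand, blind to group, remembering that missed faint patches inflate spacing.

If the difference survives, and both groups show repeating patches and depart from their nulls, I'd report it as suggestive of roughly 15% wider spacing, showing all ten animals and a confidence interval. Otherwise, weaker maps are your finding, and more trials or calcium imaging could settle the spacing.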